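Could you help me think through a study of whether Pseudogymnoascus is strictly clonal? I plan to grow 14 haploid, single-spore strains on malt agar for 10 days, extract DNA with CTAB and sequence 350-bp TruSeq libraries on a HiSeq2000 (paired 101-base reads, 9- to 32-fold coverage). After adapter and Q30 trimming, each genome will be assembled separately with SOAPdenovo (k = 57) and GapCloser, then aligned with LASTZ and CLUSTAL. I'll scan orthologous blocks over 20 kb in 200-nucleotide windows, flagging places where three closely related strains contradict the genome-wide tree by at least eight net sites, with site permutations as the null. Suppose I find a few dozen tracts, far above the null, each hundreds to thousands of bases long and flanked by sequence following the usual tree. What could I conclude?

Let's imagine we beat the permutation null but wrongly infer exchange. Permutations take the assemblies and alignments on trust, so we look there first.

Could stray reads from another strain create tracts? Ninefold coverage gives only about fourfold 57-mer coverage, so our thinnest assemblies will fragment. That mostly costs us long blocks. To create a tract, contaminating reads must displace the true sequence over hundreds or thousands of bases, dozens of times. With haploid, single-spore strains assembled separately, that is unlikely, and mapping reads back would expose mixed alleles or unsupported junctions.

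Could we be comparing paralogues? Our tracts sit within long orthologous blocks, with both flanks following the usual tree, so we would need repeated local duplication and loss, or conversion between copies. That might explain a few, but hardly most.

Finally, permutations ignore mutation hotspots. However, recurrent mutation should scatter support among alternative trees, rarely giving eight net sites for one within 200 bases among close relatives.

We could therefore conclude that these lineages are not strictly clonal: short homologous segments have very probably moved between them, against a largely clonal background. We couldn't say whether that happened through rare sex, parasexuality or another transfer route, or whether it continues today.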